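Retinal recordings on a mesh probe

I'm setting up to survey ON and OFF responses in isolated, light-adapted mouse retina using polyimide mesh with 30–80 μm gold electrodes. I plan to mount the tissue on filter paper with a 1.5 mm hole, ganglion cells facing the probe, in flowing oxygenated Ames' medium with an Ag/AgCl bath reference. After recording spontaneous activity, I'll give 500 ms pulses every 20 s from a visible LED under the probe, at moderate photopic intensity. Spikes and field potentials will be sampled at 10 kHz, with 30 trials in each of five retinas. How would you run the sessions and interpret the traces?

With the LED beneath the probe, light reaches the electrodes as well as the retina, so an optical artifact deserves a quick estimate. It would need to reach tens of microvolts to compete with your signals. Such artifacts arise mainly with semiconductors or at optogenetic intensities, whereas moderate photopic light is roughly a thousandfold weaker or more, and gold responds poorly to it. Any switching pickup would also be essentially instantaneous, while retinal spikes follow after tens of milliseconds with some jitter. It is unlikely to mislead you. Shade the Ag/AgCl reference, which is photosensitive, and run the protocol once without tissue.

The other consideration is whether the photoreceptors receive and sustain an adequate stimulus. Polyimide absorbs blue light, and isolated retina regenerates rod pigment poorly. However, green light passes well through a thin, open mesh, and your 2.5% duty cycle should preserve cone responses over a ten-minute run. Use green if you can and note the retinal orientation, since ventral mouse cones favour ultraviolet.

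I would run it as planned. Dissect in dim light, perfuse at roughly 32–35°C, allow 20–30 minutes for contact and adaptation to settle, and keep the background constant. Record a few minutes of spontaneous activity, then your 30 trials with the LED trigger logged, favouring electrodes within the paper's opening. Filter at about 300–3,000 Hz for spikes and 1–100 Hz for field potentials, then sort units and build rasters. Increased firing roughly 30–200 ms after onset indicates ON cells, after offset OFF cells, and after both ON–OFF cells. The larger electrodes may mix neighbours, so reserve that last label for well-isolated units. Expect slower, electroretinogram-like deflections at onset and often at offset. You can read these delayed spikes and field potentials as retinal responses.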